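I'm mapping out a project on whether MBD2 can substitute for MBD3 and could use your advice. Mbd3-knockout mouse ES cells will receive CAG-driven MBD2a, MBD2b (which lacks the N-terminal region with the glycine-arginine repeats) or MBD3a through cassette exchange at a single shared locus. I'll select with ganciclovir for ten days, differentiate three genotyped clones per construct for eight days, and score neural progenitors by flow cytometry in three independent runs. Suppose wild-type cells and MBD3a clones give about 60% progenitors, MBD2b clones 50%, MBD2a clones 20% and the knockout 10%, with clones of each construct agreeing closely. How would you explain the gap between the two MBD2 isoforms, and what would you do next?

The shared locus is the key detail. Unequal expression could mimic an isoform difference, but cassette exchange gives each construct the same copy number, position and strong promoter, and your clones agree closely. For dose to explain the gap, MBD2a would have to be translated so poorly or degraded so quickly that it remained limiting even under CAG. That is the less likely explanation.

I would conclude that MBD2a's N-terminal extension hinders substitution for MBD3. MBD2b restores about 80% of the deficit and MBD2a about 20%, although they share the methyl-CpG-binding domain and NuRD-binding regions. The basic glycine-arginine repeats could hold NuRD more tightly at methylated chromatin, away from MBD3's usual targets, or recruit partners such as PRMT5.

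Next, at the same locus, I would test MBD2a lacking only the repeats and MBD3a carrying the MBD2a extension, with the usual immunoblot to characterize the lines. Restored rescue in the first would implicate the repeats, and lost rescue in the second would show that the inhibition is transferable. ChIP and co-immunoprecipitation could then separate altered targeting from altered partners.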